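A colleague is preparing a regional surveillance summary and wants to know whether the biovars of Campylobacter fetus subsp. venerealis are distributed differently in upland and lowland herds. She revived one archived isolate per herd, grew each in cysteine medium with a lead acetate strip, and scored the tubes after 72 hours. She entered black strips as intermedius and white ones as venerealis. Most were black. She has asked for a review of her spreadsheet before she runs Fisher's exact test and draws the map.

The venerealis column needs verifying before it is tested or mapped. A three-day reading misses roughly a fifth of intermedius isolates, and where intermedius is common, these can make up much of the negative group.

Assuming no false positives, the chance that a negative is really intermedius is pm/(pm + 1 − p), where p is the local intermedius proportion and m is the miss rate. If p is 0.8 and m is 0.2, that is 0.16/0.36, so nearly half of her venerealis herds would be mislabelled. If p were 0.2, only about 5% would be. She should proceed as follows.

1. Verify that every isolate has both nahE and ISCfe1, without relying on archived glycine results. Subspecies fetus usually blackens strips too, and ISCfe1 alone could mean C. hyointestinalis. Use ISC2 primers, at least for nahE-positive isolates that the older primers left negative.
2. Relabel the white strips as pending, while still counting those herds as infected.
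3. Repeat those cultures in cysteine medium, sealed and microaerobic at 37 °C. Add an uninoculated tube, because contamination can resemble late production, and preferably reference strains of both biovars.
4. Score at 72 hours and again at five days, accepting blackening on either day as intermedius. This recovers most of the missed isolates.
5. Resolve the remainder by L-cysteine transporter PCR, reading 714 bp as intermedius and 310 bp as venerealis. She could also go directly to PCR and skip the repeat cultures.
6. Record the method and duration for each call. Let an intermedius PCR result outrank a white strip, retain both, and sequence the transporter if needed. Mark five-day negatives lacking PCR as presumptive.

The five-day endpoint has thin evidence behind it and is untested in other media, so she should estimate p and m from her own paired readings against PCR. She can then compare upland and lowland herds using the corrected counts.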